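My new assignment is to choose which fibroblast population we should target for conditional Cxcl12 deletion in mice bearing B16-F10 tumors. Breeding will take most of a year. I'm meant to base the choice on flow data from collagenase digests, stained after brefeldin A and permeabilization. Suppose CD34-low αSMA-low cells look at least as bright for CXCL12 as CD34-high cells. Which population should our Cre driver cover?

The detail that matters is that the CXCL12 antibody goes on only after permeabilization, so each reading merges the inside of the cell with its outside. In B16-F10 digests, CD34-low αSMA-low fibroblasts owe most of their brightness to surface protein. Brefeldin A doesn't take that off, and an isotype wouldn't flag it.

A deletion only removes CXCL12 that the targeted cells make. If I choose by brightness, I could spend a year knocking the gene out of a minor source. Here is what I need first.

1. I'll set up fresh digests with the usual four-hour block and halve each one.
2. One half gets CXCL12 antibody while cold and intact. I'll wash it before fixing and opening the cells for αSMA staining.
3. The other half gets that same antibody after permeabilization.
4. I'll read each half against its own background control, using matching live-cell gates, and note which subsets are stained mainly outside. Those go in my records as carrying surface-associated CXCL12.
5. I'll measure Cxcl12 transcript across the subsets. Sorted-cell qPCR beside a known producer would do, but single-cell sequencing will also show where candidate driver genes are expressed, so I'll use that.

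I mustn't overcorrect and declare that the CD34-low αSMA-low cells make nothing. They may be collecting their neighbors' CXCL12, but they could also be keeping their own. If they have plenty of transcript, they stay on the shortlist despite the surface staining.

Cxcl12 message is enriched in CD34-high fibroblasts in this model, so that population has support beyond its stain. I'll propose it as our leading target, finish these measurements before ordering mice, and extend the deletion to CD34-low αSMA-low cells only if their RNA justifies it.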